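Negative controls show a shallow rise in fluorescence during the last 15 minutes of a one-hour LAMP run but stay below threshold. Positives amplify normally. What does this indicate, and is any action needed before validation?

This most likely indicates slow, nonspecific amplification from primer interactions, which is common late in LAMP. With normal positives and negatives below threshold, the run is acceptable and there is no reason to redesign. Before validation, though, I would confirm the cause and fix the read time.

Look at the raw curves and melt the products, if your instrument allows. Primer background usually gives a broad or shifted peak compared with the positives. A nearly linear rise with no peak suggests baseline drift or evaporation, so check volumes, seals and baseline settings. A rise that persists without polymerase points the same way. Contamination is less likely, as it usually produces steep curves in scattered wells with the same melt peak as the positives. If you see that, replace working aliquots and clean the setup area with dilute bleach. Keep finished tubes closed throughout.

Next, run at least 20 negatives, including negative sample matrix, and 20 replicates near your intended detection limit, spread over three runs for the full hour. Choose a cutoff that captures the weak positives while leaving a clear margin before background appears. For example, if the slowest positives cross by 30 minutes and the rise begins at 45, a 35-minute cutoff is reasonable. Strong positives alone would make that margin look misleadingly generous.

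If weak positives overlap with the background, set up on ice with a warm-start polymerase, then try raising the temperature by 1 to 2°C or reducing magnesium by 1 to 2 mM. Change one thing at a time and recheck sensitivity. New primers are the fallback if you cannot separate them. Before changing target site, screen a few FIP/BIP pairs at 65°C with both F1c and B1c trimmed from their 5′ ends to about 12 to 17 nt, since shorter inner primers may interact less.

Write the threshold, cutoff and control acceptance criteria into the protocol before validation begins. It is worth continuing to record the full hour during validation, since background creeping earlier gives useful warning of a reagent lot or handling problem.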